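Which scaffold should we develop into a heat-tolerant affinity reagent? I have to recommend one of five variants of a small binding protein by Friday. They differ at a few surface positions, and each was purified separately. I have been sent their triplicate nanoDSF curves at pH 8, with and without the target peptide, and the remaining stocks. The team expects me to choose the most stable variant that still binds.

My ranking is only useful if each Tm belongs to the scaffold itself. These are not metalloproteins, but different surfaces and separate preparations could retain different amounts of stray metal. The apparent winner might owe its lead to zinc that the next batch lacks. The existing curves cannot tell me how likely that is.

I will keep half of each stock untreated. The other halves, the buffer and the peptide will be mixed separately for an hour with about 50 mg/mL of washed, buffer-equilibrated Chelex. With the resin removed and the samples in metal-free plastic, I will recheck pH, match concentrations, and run both sets in triplicate on one ramp, with and without peptide.

Wherever Tm(untreated) − Tm(treated) clearly exceeds scatter, I will test whether 1 mM EDTA reproduces the drop, retreatment adds nothing, and one equivalent of the suspected metal reverses it.

Then I will rank by treated Tm. A peptide shift that persists after treatment supports metal-independent binding, so I will recommend the most stable variant that keeps one.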